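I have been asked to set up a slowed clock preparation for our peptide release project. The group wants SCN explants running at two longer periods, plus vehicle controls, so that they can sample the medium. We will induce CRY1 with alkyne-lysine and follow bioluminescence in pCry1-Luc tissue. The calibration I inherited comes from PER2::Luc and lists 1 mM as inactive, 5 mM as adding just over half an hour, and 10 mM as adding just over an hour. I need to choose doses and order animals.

First I should ask what each reporter does to the proteins involved. The calibration line has luciferase fused to PER2, which binds CRY1. Our explants will have native PER2, and pCry1-Luc tissue tends to slow more when CRY1 is added. I therefore need to move my best guess upward, as well as widen its range. Matching untreated periods would tell me little about sensitivity.

Adding a provisional 0.7–1 h gives me nearly an hour at 1 mM, about an hour and a half at 5 mM, and about two hours at 10 mM. The biggest consequence is that the dose I would have discarded may be our mild condition. Scaling up its zero would have hidden that.

I will compare 1 and 5 mM with vehicle, discounting the low-dose effect to 0.6 h. For two comparisons at 80% power, each group needs about 19 × (SD/effect)² + 1 explants. An assumed SD of 0.5 h gives 15 after rounding up.

If the group wants 10 mM as the slower condition, I will allow 25% extra there, making 19, and keep 5 mM as a fallback. Amplitude could halve at the top dose, leaving some traces without a measurable period. I will report every exclusion.

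These estimates have little evidence behind them, and nobody should take the fusion as the proven cause. Before the full order, I will pilot both lines with one virus batch and update the effect and SD.

Finally, I want lengthening that lasts several cycles, reverses after washout, and appears in calcium recordings from the same explants. A constant lag in light production could move the peaks, but it could not change their steady spacing.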